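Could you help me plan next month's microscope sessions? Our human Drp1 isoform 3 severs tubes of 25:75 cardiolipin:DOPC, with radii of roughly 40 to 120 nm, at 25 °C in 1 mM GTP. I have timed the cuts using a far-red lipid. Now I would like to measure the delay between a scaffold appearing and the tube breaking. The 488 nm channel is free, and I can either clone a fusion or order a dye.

Most people would attach Alexa 488 maleimide, add unlabeled Drp1 and look for cuts. However, that labeling nearly eliminates lipid-stimulated GTPase activity, and unlabeled protein masks the loss.

Instead, require that your probe alone binds tubes and that cardiolipin liposomes accelerate its GTP hydrolysis, using wild type as the benchmark. Try C-terminal monomeric EGFP and, if it passes, image it 1:1 with unlabeled Drp1. BODIPY-FL iodoacetamide can also keep stimulation, but risks aggregation. GFP weakens Drp1 at either end, and labs' mixed results leave the better end unsettled, so compare both yourself.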